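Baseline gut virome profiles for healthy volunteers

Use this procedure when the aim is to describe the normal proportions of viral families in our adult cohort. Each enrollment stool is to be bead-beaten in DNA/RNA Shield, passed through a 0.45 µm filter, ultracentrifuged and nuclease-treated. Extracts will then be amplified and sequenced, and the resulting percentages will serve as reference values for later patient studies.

1. Freeze an unamplified portion of each extract. This is your most important control, because Microviridae can take roughly 90% of reads after sequence-independent single-primer amplification (SISPA), just as after multiple displacement amplification (MDA). Neither choosing SISPA nor getting matching profiles proves a baseline accurate.

2. Run a few volunteers' extracts through both methods. Experience differs from lab to lab and comes from only a handful of donors, so we need a local answer.

3. Design short qPCR amplicons for one Microviridae phage and one dsDNA phage present in those extracts. Use several sites on each, as SISPA amplifies some regions more than others.

4. Calculate the Microviridae-to-dsDNA copy ratio in the frozen portion and both products. This shows what amplification changed. Unamplified libraries can also serve as a reference, but they need enough DNA and may undercount ssDNA.

5. Act on the ratio. If neither method increases it, investigate enrichment and the volunteers before calling dominance normal. If both do, set reference values from unamplified measurements. If MDA alone does, sequence with SISPA, but still take reference values from unamplified material.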